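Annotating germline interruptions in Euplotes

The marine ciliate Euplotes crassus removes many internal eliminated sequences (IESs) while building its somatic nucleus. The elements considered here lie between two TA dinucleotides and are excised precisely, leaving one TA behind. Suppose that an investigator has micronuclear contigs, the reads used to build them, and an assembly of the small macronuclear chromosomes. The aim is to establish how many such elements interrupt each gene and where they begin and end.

An alignment gap need not correspond to one element. Where two IESs flank a very short retained spacer, the aligner reports them together. A single cut between their outermost TAs would remove the spacer and one retained TA, so an exact-junction filter generally loses both. The essential precaution is therefore to reexamine what the filter discards.

1. Realign each insertion, trying all equivalent gap placements. Accept those explained by one TA-bounded deletion, and store the rest.
2. Map micronuclear reads to the somatic assembly and locate excesses of alignment ends, disregarding chromosome tips. Do not require TA, so that its frequency can serve as a check. Nearly all sites should have one.
3. Compare the two lists. Wherever only the reads indicate a site, retrieve the rejected insertion or reassemble locally.
4. Test these sites and the other rejects for two deletions. Seek two neighbouring TAs at the somatic junction, then the same TAs and spacer within the germline segment. Allow spacers from one base up to the shortest spacing that the aligner reliably resolves.
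5. Accept a pair only if both parts are TA-bounded, both reach the minimum length among your confident Euplotes calls, and removing both reproduces the somatic sequence exactly. Counting one TA each, their lengths must sum to the net insertion length. Enter two IESs, flagging ambiguous splits.
6. Require reads across the spacer and outer junctions, because AT-rich DNA readily gives chance matches. Amplify and sequence some discordant sites from an independent DNA preparation.

Estimate sensitivity against previously cloned IESs, bearing in mind that a small reference set may include no pairs. The splitting procedure has not been benchmarked, and the frequency of pairs is uncertain, so the validation in step 6 matters.

This approach does not apply to imprecise elimination. Nested elements also need separate scoring. They leave no somatic junction of their own, and detecting them requires excision intermediates or a line that retains the outer element.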